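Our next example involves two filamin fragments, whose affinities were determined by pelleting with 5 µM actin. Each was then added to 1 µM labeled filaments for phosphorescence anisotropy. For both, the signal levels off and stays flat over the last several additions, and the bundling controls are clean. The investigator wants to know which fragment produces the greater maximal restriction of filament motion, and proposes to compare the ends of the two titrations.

You may be eyeing those two actin concentrations. When would they matter? They matter when you use constants from concentrated actin to count bound molecules in dilute actin. That count can be wrong for one fragment and right for another, distorting effects per molecule and cooperativity. For those questions, you would measure each fragment's binding under the optical conditions.

But our investigator wants the maximum, and both plateaus are there in the data. No calculated occupancy enters the answer, so the proposal is sound.

Take the initial anisotropy, r0, and the final anisotropy, r∞, from each decay, and compute θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Average the angles along each fragment's plateau. Subtract that average from the angle for actin alone, and compare the two differences, with uncertainties from independent preparations. The larger drop is the greater maximal restriction.

Even if one fragment bound only half as much as its constants suggest, its observed plateau would sit exactly where you see it. Report the result as a maximum, and leave the centrifuge switched off.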